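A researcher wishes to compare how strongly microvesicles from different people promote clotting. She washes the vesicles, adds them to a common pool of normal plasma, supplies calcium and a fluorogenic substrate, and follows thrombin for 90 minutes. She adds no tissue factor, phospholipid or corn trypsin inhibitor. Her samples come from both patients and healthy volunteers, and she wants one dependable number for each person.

**Why might her healthy samples be unmeasurable?**

Tissue factor pathway inhibitor (TFPI) in the pool suppresses weak triggers. Curves rise late, duplicates disagree and tails may never reach baseline. The area then cannot be calculated, and peaks are overestimated because the alpha-2-macroglobulin correction is missing. Discarding those samples loses the low end.

**What should she change?**

Above all, she should preincubate the plasma with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Calibrators get identical plasma. TFPI also inhibits factor Xa and early prothrombinase, which may explain why vesicles without detectable tissue factor benefit. She should keep omitting the additives and rank people by peak, remembering that this measures vesicles with a natural brake removed.

**How does she keep the background quiet?**

She should draw the pool into citrate tubes selected for low contact activation, such as Sarstedt Monovette, because nothing added suppresses that pathway. Support for particular tubes is limited, so she must confirm flat antibody-treated blanks as well as complete healthy-donor curves.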